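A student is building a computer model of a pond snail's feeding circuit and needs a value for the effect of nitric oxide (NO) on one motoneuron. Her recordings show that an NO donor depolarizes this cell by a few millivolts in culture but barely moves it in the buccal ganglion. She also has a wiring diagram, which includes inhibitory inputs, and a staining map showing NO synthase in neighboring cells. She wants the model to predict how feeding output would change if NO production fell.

The parameter depends on how much NO the ganglion already supplies. Neighbors can deliver it by diffusion, without synapses. If they saturate the response, extra NO does little, which is called occlusion. Entering zero sensitivity, or adding inhibition to cancel the culture response, could then make the model predict no change when losing NO would actually hyperpolarize the cell. Settle this before fitting.

1. Use the same donor dose in culture and ganglia. Measure the potential between spikes before application and at fixed times afterward, such as 30 seconds and 3 minutes.

2. Suppress NO production in a separate group of ganglia. This is the decisive step. Incubate them in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, and hold controls in vehicle for the same time.

3. Apply the donor, which bypasses the blocked enzyme. Calculate each response as the potential after minus the potential before.

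4. Compare the inhibited and vehicle groups directly. Recovery toward the culture response supports occlusion.

5. Check whether inhibition makes the baseline more negative, and whether an NO scavenger does likewise.

6. If nothing recovers, examine incomplete inhibition, drug access, opposing synaptic input, and changes caused by culturing.

Low-calcium saline and cadmium are poor substitutes for this test. Besides blocking synapses, they can reduce NO synthesis and silence the calcium-activated potassium channels that NO inhibits.

If the response returns, model the resting ganglion as lying near the top of a saturating NO response curve. Use the recovered response as a first estimate of the depolarization lost when production stops. The evidence for this approach comes from few cells of one type, with saturation inferred without measuring NO, so check that estimate against the baseline shift in your own ganglia.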